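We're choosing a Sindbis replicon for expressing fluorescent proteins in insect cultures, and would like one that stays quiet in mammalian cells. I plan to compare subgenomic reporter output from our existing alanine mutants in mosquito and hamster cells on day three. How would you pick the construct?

Ranking by reporter ratio is customary, but it assumes the signal comes from the mutant. In one chikungunya replicon, wildtype can overrun a defective mutant in mosquito cells within 72 hours, so check your Sindbis constructs.

Sanger sequence RT-PCR products spanning each mutation from 48 to 72 hour mosquito RNA, with input and no-reverse-transcriptase controls. Set aside candidates showing wildtype peaks. Choose among those that stay mutant, clearly exceed a polymerase-dead control by quantitative RT-PCR, and carry no compensatory coding changes.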